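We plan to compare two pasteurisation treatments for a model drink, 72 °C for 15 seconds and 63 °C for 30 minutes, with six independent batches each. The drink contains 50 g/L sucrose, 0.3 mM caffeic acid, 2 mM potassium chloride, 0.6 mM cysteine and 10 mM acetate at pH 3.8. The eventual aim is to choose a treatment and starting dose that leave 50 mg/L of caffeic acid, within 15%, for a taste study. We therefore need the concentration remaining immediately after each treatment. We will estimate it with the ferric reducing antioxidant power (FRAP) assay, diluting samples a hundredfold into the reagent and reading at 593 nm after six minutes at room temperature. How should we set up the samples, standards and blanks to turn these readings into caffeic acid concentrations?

Can I simply read the samples against caffeic acid in water? Only if nothing else affects iron reduction. Sucrose is nonreducing, and any sugars released by hydrolysis should barely react in cool, acidic reagent. Potassium chloride is inert here, and the acetate resembles the assay buffer. Cysteine, however, reduces ferric iron, and at 0.6 mM against 0.3 mM it outnumbers caffeic acid two to one. Dilution preserves that ratio.

Would a cysteine-containing blank fix this? It would if the signals added independently. But iron oxidises caffeic acid to a quinone, which cysteine can reduce back or trap as an adduct that can be oxidised again. Cysteine that reacts sluggishly in the blank may therefore give considerably more colour alongside caffeic acid.

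What about standards made in the complete drink? They would capture that interaction at the starting cysteine concentration, but the two treatments may leave different amounts. A difference in cysteine could then look like a difference in caffeic acid. Heating the standards would conceal the loss being measured, and standard addition is doubtful because the response may curve as the ratio changes.

Is the tolerance wide enough to ignore this? The starting dose is 0.3 mmol/L × 180 mg/mmol = 54 mg/L, and the allowance is 0.15 × 50 = 7.5 mg/L. Counting one electron per cysteine and a nominal two per caffeic acid, their capacities are 0.6 × 1 and 0.3 × 2, which are equal. I cannot assume the error will fit.

What would I do, then? I would remove cysteine before FRAP. Chill samples from each batch before and after treatment, acidify to about pH 2, load onto reversed-phase cartridges, wash the cysteine through and elute the caffeic acid with methanol. Process fresh, unheated standards spanning 0 to 75 mg/L in the complete drink identically, using the zero as the blank. Read everything at exactly six minutes and interpolate from that curve.

What needs checking? Confirm that processed standards with and without cysteine agree. Also check a few samples from each treatment by HPLC, since adducts formed during heating might survive the cleanup. I am confident that a blank alone is unreliable, and moderately confident that both treatments will leave most of the caffeic acid intact.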